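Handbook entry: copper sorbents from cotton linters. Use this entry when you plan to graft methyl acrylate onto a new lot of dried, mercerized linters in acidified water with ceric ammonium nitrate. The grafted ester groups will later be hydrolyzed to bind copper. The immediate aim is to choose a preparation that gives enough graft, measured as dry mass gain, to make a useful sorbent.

The usual practice is to add dry fiber directly and answer a poor yield with more purging, which leaves the fiber's condition untested. Dried, mercerized citrus cellulose grafted with iron and persulfate gains over 80% after a day's stirring in water, but about 2% otherwise. Linters with cerium may behave differently, so check them.

1. Weigh four 0.5 g portions from one lot, so that all share a drying history.
2. Stir two slowly for 24 h at room temperature, each in 100 mL of water. Allow the whole day, since shorter soaks have no established benefit.
3. Disperse the other two thoroughly in the same volume just before reaction, to see whether mixing alone suffices.
4. Graft all four identically and retain your nitrogen purge. Air tolerance with iron and persulfate cannot be assumed for cerium.
5. Wash, Soxhlet-extract with acetone for 72 h, dry and weigh, because loose homopolymer would otherwise count as graft.
6. Adopt the soak for this lot if that pair gains clearly more. If both pairs graft equally well, use fresh dispersion and save the day.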